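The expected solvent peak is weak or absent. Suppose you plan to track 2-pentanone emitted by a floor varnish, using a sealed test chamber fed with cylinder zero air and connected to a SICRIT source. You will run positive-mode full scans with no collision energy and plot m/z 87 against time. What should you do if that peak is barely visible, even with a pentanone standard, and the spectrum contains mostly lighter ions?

Check the water content of the gas before retuning. Although this source is normally soft, C3–C7 ketones give mostly fragments in air below 5 ppmv water at 1.8 kV. Highly exothermic protonation by N₂H⁺ is the likely explanation, though the plasma or interface may contribute energy. The onset humidity and the behaviour at other settings remain uncharted, so test your own system.

1. Bubble 850 sccm of carrier through pure water, in a total flow of about 1100 sccm, and allow at least 8 minutes.
2. Scan a blank and 2-hexanone from m/z 10 upwards.
3. Change to dry carrier, let the signal settle and scan both again. Then repeat with humid carrier, leaving all settings alone.
4. Look for m/z 101 yielding reversibly to m/z 45 and 55. In the dry blank, expect m/z 29 to dominate and total ion current to fall more than tenfold.

If you see this pattern, run the varnish with humidified carrier, recalibrate m/z 87, and maintain one humidity for standards and samples.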